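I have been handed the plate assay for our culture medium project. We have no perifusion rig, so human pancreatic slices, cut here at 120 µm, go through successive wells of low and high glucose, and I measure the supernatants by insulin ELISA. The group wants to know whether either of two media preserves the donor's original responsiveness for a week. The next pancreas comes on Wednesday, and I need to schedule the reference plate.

Human slices respond weakly to glucose just after cutting, probably because of passing stress, and do better after a day in culture. That belongs to the tissue, so I should expect it in wells as much as under flow. Extra washes on Wednesday are unlikely to cure it. If I use Wednesday's plate as the reference, both media could seem to preserve everything despite a real decline. The reference plate therefore belongs on Thursday.

First, I will coat 35 mm gas-permeable perfluorocarbon dishes with collagen and fibronectin. A night in submerged transwells could leave the slice cores short of oxygen.

Second, each dish gets up to three slices and 1 mL of BrainPhys with 5.5 mM final glucose, 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. To curb self-digestion, I will add 100 µg/mL soybean trypsin inhibitor and 10 µg/mL each of aprotinin and chymostatin.

Third, everything rests for about 24 hours, humidified at 30 °C in atmospheric oxygen, with feeds every 8–12 hours. Only then will I divide the slices among the reference plate and the two test media.

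Fourth, I will shake the reference slices for 60–90 minutes at 37 °C in Krebs buffer with 3 mM glucose and rinse them well. They then spend equal times in equal volumes of 3 mM glucose, 16.7 mM glucose, 3 mM glucose and 30 mM KCl.

Finally, I will divide high-glucose insulin by basal insulin, repeat the assay after a week, and compare each medium with the same donor's Thursday index. I need the raw amounts too, because leakage into the basal well shrinks the ratio.

The support for resting is slim and comes from perifusion, and 24 hours may not be the best interval. Testing consecutive slices on Wednesday and Thursday will show me how much it matters in plates.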